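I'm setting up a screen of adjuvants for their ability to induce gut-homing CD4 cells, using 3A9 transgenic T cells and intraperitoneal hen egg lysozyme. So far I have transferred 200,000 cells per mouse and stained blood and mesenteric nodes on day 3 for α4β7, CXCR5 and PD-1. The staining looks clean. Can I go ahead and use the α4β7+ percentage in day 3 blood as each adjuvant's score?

Find out first how much of that score comes from your cell number. People often assume that crowded precursors compete for dendritic cells, so a large transfer could only understate α4β7. For OT-II cells primed intraperitoneally with ovalbumin and poly(I:C), it overstates it. Giving 50,000–200,000 cells rather than 5,000 lifts the α4β7+ fraction in mesenteric nodes on day 3, and the doses converge by day 5.

That is just one receptor and regimen, with no established mechanism, so here is how to check yours.

1. Give groups 5,000, 50,000 or 200,000 3A9 cells and the same immunization. Take mice on both day 3 and day 5. This matters most, as day 5 alone could pass a dose that distorts your screening day.

2. Judge day 3 from the nodes. Expect something like a hundred donor cells per gram of blood after the smallest transfer, which won't support a percentage.

3. Work out high dose minus low dose for every marker on each day, with confidence intervals. Look for an early α4β7 surplus that fades. A wide interval covering zero doesn't demonstrate agreement. In the OT-II system, CXCR5+ and CXCR5+α4β7+ frequencies don't detectably move, though that doesn't guarantee equal germinal centers later.

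4. Before blaming retention in the node, weigh the terminal bleed. For each subset, divide donor cells per gram of blood by donor cells in the nodes. This relative egress shows no detectable dose dependence with OT-II. Matching ratios argue against an exit effect, bearing in mind that death and entry into tissues influence them too.

5. Screen at the lowest dose that gives enough events. If early blood forces you to stay high, add a low-dose node group and describe the score as dose-dependent.

Repeat the titration for the adjuvants you intend to rank, since the bias needn't be equal among them. Also, don't read much into missing CXCR5+PD-1+ cells in blood. They can be present in lymph while undetectable there.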